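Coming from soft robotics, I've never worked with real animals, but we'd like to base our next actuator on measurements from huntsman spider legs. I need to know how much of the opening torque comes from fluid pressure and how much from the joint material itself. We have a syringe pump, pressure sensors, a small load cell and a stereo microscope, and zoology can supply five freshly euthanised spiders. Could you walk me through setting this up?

Measure torque against pressure at fixed angles. The torque at zero pressure is the passive material contribution, and the increase is hydraulic. Use the femur-patella or tibia-metatarsus joint, as both lack extensor muscles.

Get spiders one at a time, unfrozen, and test within a few hours. Cut a leg near its base, superglue a blunt, roughly 30 gauge needle into the blotted femur, and fill with bubble-free spider saline, which zoology can help prepare. Put the pressure sensor beside the needle.

Clamp the femur and rest the next segment perpendicularly against the load cell, measuring the lever arm under the microscope. Splint the other joints. Step from 0 to 60 kPa at five angles, keeping the membrane moist and rechecking zero between series. Practise on the first spider, with dye to reveal leaks.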